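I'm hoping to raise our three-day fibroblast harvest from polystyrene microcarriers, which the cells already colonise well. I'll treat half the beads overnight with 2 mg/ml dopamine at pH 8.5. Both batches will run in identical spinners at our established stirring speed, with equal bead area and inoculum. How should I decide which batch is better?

Shear is most people's first thought, but your stirring is established and matched. Watch instead for a change that improves loading and then remains present throughout growth. A better start is soon cancelled if each subsequent doubling takes longer, so judging by bead loading could select the batch with the smaller harvest.

On flat surfaces that cells already like, a substantial coat of bare polydopamine can lift viability signal for about 12 hours, then depress it over 24–72 hours. Division slows on contact, leaving fewer cells with normal individual activity, though free polydopamine does nothing comparable. The cause is unknown and labs get mixed results, so for stirred beads this is a suspicion to check.

Sample equal amounts of beads at 6, 24, 48 and 72 hours. Measure CCK-8 against cell-free bead blanks, and count cells by DNA. If the coated batch falls behind with unchanged signal per cell, confirm slower division with EdU. Let the final cell yield decide.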